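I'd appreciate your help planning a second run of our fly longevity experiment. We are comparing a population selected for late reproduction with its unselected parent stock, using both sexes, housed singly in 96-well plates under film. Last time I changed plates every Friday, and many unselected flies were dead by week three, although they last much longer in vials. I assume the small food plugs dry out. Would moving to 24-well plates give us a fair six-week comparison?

Your wells are more likely too wet than too dry. Look at a week-old plate for beads of water and flies stuck to the walls. Such condensation seems to cause accidental deaths, more in some stocks than others, which could exaggerate your response to selection. Going to 24 wells is unlikely to help and may lower survival among the oldest flies.

The essential change is to rehouse both populations every 2–3 days, so add Mondays and Wednesdays to your Fridays, even if that means fewer plates.

Keep your present format, with roughly 170 µL of food per well, and let it cool and dry at the surface before covering. Cross-cut the film so you can aspirate awake flies into their corresponding wells. Run a fan to keep temperatures even.

Little is known about females here, and some lifespan may still be lost, so keep vials and replicate weekly plates alongside for the entire six weeks. For each day after a change, work out the fraction of that morning's survivors that die. If it repeatedly climbs until the next change, or the populations converge with frequent rehousing, suspect the plates.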